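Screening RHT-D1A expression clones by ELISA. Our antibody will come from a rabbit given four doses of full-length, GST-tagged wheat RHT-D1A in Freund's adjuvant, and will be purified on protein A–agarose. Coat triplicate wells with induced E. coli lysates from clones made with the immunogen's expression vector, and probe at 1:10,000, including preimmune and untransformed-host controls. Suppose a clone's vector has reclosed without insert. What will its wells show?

The immunogen carries GST, and so does the vector used to make the clones. In the usual GST fusion vector, the tag lies upstream of the cloning site, so a plasmid that recloses without insert still makes free GST on induction, generally in abundance. GST is strongly immunogenic, and protein A collects IgG regardless of specificity, so the rabbit's anti-GST antibodies will remain in the preparation. Antibodies to a six-histidine tag would matter only if the construct also carried one, and none is described.

The empty clone's wells should therefore be strongly positive, even at 1:10,000. They may match or exceed those of true clones, because free GST often expresses better than a large fusion. Neither control will expose this, since preimmune serum lacks the induced antibodies and the untransformed host lacks the tag.

Deplete the antibody on immobilized GST, and confirm that an induced empty-vector lysate then reads at background. Alternatively, screen by colony PCR or western blot, where free GST runs near 26 kDa and the fusion at roughly 90 kDa.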